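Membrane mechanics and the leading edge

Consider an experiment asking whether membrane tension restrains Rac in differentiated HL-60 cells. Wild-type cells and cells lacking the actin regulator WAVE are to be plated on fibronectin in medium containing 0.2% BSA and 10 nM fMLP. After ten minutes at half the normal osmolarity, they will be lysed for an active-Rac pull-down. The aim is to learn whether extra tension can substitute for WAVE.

The customary approach takes swelling as proof of added tension. Yet WAVE-deficient cells reach about twice their volume in this medium while tether force, the readout of apparent tension, shows no detectable lasting rise at 3–15 minutes. Their Rac signalling nevertheless comes into line with that of similarly treated wild-type cells. Neither size nor rescue therefore establishes a tension increase.

Because laboratories obtain differing results, test the cells at hand. One workable procedure, not yet compared with others, is to record volume and pull tethers, add an equal volume of deionized water containing 0.2% BSA and 10 nM fMLP, and remeasure the same cells over that interval. Run an isotonic sham and a positive control known to alter force.

If force clearly exceeds sham, adopt that dilution and timing, with controls for other osmotic effects. If the cells swell, the positive control works and the confidence interval excludes a meaningful rise, dilute further and remeasure intact cells. In any other case, improve the measurement before interpreting the pull-down.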